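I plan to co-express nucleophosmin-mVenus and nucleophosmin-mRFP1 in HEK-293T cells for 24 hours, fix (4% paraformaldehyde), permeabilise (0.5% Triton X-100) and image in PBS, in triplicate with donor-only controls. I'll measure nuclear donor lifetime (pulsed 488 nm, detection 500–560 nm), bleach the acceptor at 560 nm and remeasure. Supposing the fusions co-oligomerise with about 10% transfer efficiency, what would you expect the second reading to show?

I start with the excited mVenus, which can emit, lose its energy as heat or pass it to a nearby mRFP1 in a nucleophosmin oligomer. Bleaching the acceptor removes the last route, so the donor should stay excited longer. Fixation can shift its lifetime and Triton can extract uncrosslinked protein, but both happen before the first reading. Fixation also stops unbleached acceptor from diffusing back.

Next I ask what the bleached mRFP1 becomes. Some red fluorescent proteins form green-emitting products under intense light, and a short-lived product emitting at 500–560 nm could mask the recovery without appearing in donor-only controls. To cancel it, a product with a lifetime of, say, 1.5 ns would need to supply roughly a fifth of the detected photons, using an intensity-weighted mean. With comparable expression, that is a lot to ask of a minor photoproduct competing with bright mVenus, so I expect a small bias at most. Bleaching mRFP1-only cells would check this if recovery looked weak.

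I also consider whether the donor survives. mVenus absorbs very little at 560 nm, and losing a few molecules would reduce brightness without much changing the survivors' lifetime. Donor-only cells given the same bleach would reveal any such change.

I therefore expect the second reading to show a longer donor lifetime, returning to about the fixed donor-only value. If 10% is the average efficiency over all donors, complete bleaching gives an increase of about 11%, roughly from 2.7 to 3.0 ns, with a similar gain in donor brightness. Incomplete bleaching would give a somewhat smaller recovery.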